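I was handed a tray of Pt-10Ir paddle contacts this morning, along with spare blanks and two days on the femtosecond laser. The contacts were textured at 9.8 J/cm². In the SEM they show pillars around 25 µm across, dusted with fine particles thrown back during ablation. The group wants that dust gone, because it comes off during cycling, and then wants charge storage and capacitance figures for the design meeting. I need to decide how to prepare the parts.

Most people would reach for a minute of ethanol sonication. At this fluence, though, that can snap pieces as big as 5–10 µm off the pillars themselves. Both of my figures would come out low, and pictures taken afterward would still show a convincing texture. Even a plateau with longer sonication would not reassure me, since the breakage could already be over.

I will use a CO₂-snow jet. It should leave the surface about equally stable with more of its performance, although it too can remove pieces of up to 2–4 µm.

1. I will clamp each part and point the nozzle at the laser spot, about 30° to the stage.
2. I will spray the existing contacts as they are, and texture some blanks with the jet running. Spraying afterward is favored around 2–4 J/cm², but simultaneous spraying may win at my setting. It smooths one side of the pillars and costs roughly a sixth of the fluence, so I must measure the energy through the jet.
3. I will photograph the same spots before and after spraying at about 1,000×, 5,000× and 20,000×, measure what disappears, and keep the mildest distance and duration that clear the dust. Simultaneous spraying needs separate comparison parts.
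4. I will run at least three contacts per condition, including uncleaned ones, through 45 cycles in phosphate-buffered saline (50 mV/s, −0.6 to 0.8 V against Ag/AgCl).
5. I will compare images from before and after cycling, looking for much less change than in the controls. SEM pairs at 0° and 15° give root-mean-square height and developed area ratio, but unreliably at this depth, so direct comparison decides. Gray patches could be salt.
6. I will rank the stable conditions by one cycle's ∫|I|dt per geometric area and by Randles capacitance per area. Impedance at 1 kHz will hardly distinguish them, and uncleaned values partly reflect loose particles.

The evidence behind these fragment sizes is thin, so my matched images matter. None of this establishes implanted durability.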